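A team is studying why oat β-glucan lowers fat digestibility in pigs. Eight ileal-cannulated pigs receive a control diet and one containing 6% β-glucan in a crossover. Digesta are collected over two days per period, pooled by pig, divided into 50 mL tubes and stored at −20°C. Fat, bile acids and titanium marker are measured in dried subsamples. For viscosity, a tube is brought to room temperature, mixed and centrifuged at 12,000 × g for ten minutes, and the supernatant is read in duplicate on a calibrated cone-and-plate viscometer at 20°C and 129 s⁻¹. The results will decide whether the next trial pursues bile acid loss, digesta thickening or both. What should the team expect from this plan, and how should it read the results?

The two explanations may not receive an equally fair test. Fat, bile acids and titanium are measured in whole dried digesta, so it matters little whether they were dissolved, bound or precipitated. Marker correction handles dilution, and the crossover removes stable differences among pigs. Microbes may deconjugate bile acids during collection, but total ileal flow should remain informative if the assay includes the free forms.

Viscosity, by contrast, depends on β-glucan that is still long-chained and dissolved when the tube is spun. During collection, pooling and thawing, microbial enzymes can shorten the chains. Freezing also concentrates the polymer between ice crystals, where it can form aggregates or a gel that mixing at room temperature may not redissolve. Centrifugation would then send material that thickened the digesta in the pig into the discarded pellet. The size of this loss is uncertain, but it would fall mainly on the β-glucan diet and shrink the treatment difference, even with excellent agreement between duplicates.

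The instrument settings are less troubling. Reading at 20°C raises viscosity relative to body temperature, and 129 s⁻¹ can understate differences between shear-thinning fluids, but neither is likely to erase a large contrast. Real depolymerisation in the small intestine could also leave ileal fluid thin, however, and frozen samples alone cannot distinguish that from a storage artefact.

The team should keep the chemical analyses as planned but measure viscosity on fresh aliquots, spun and read promptly at collection, before pooling or freezing. Greater bile acid flow would support pursuing bile acid loss, higher fresh viscosity would support thickening, and both increases would justify pursuing both. If only frozen material remains, an increase in viscosity still counts as evidence, but a small or absent difference should not remove thickening from the next trial.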